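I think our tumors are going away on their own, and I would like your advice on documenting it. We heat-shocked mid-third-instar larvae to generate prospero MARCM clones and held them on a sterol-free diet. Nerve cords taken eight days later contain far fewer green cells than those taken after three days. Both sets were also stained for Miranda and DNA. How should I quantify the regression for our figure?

Many late-induced prospero neuroblasts lose GFP but keep Miranda as they become quiescent-like during a week of extended larval life. Your missing cells may therefore still be there.

Reopen both sets without a GFP mask. Count all cells in each contiguous cluster of extra Miranda-positive cells, including completely unlabelled clusters. Omit the solitary normal neuroblasts, locating them from controls of the same age and diet. Then score the fraction that is green. Stable totals with a falling fraction mean label loss. Only if totals drop should you pursue regression by testing for death and differentiation.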